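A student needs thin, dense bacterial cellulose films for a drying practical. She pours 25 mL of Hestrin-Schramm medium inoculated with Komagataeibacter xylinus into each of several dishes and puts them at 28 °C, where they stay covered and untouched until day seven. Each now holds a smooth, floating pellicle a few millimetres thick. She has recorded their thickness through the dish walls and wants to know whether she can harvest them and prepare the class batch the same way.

**1. When does a floating culture risk producing a stack of loose sheets?**

The risk arises when medium is added from above to keep growth going beyond the first week. As the pellicle gains weight, even about 1 mm of medium a day can submerge it, and a separate one forms at the new surface. Such cultures need the first pellicle anchored in stainless steel mesh with openings near 1 mm, fixed at the starting liquid level.

**2. Does that risk apply to these dishes?**

It does not. All the medium went in at the start, and the dishes were untouched until day seven. No added liquid ever covered the pellicles. Unfed growth stalls after about a week, but she only needs thin films. Prolonged feeding on mesh would take longer and give a less dense dried product.

**3. What should she do next?**

She should lift out the pellicles, wash them and dry them flat as usual. Each thickness reading can be taken as that of one film, and she can grow the class batch by the same procedure.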